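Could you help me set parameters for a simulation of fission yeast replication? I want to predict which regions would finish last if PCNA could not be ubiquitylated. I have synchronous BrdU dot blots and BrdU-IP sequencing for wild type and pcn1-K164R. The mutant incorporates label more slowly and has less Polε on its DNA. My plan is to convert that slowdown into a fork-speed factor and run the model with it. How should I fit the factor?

A factor fitted now would slow every fork and blame ubiquitin for what is probably partly defective PCNA. Removing the ubiquitin ligase Rad18 leaves bulk progression nearly normal, and removing Rad18 or the SUMO ligase Pli1 does not detectably reduce bound Polε. Your present data describe the allele, so the most important change is to base the model on rad18Δ.

1. Run wild type, rad18Δ, K164R, rad18Δ K164R and pli1Δ together. Results elsewhere are mixed, so confirm the pattern in your background.
2. Measure S-phase entry apart from progression, or a slightly late start will look like slow forks. Accept an effect as ubiquitylation-dependent only if rad18Δ and K164R share it and the double is no worse.
3. Check ubiquitylation in denaturing extracts, since native ones lose it.
4. For each time point, calculate global progress as G = dot-blot signal / signal after replication finishes.
5. In bins of about 300 bp, calculate enrichment as E = depth-normalised BrdU-IP counts / depth-normalised unreplicated input.
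6. Calculate local replication as E × G / that bin's fully replicated enrichment.
7. Fit each bin against G with a cumulative normal curve, and compare strains at G = 0.25, 0.5 and 0.75. Expect late regions between origins to trail in rad18Δ while early origins keep pace.
8. Examine origin usage in hydroxyurea before assigning that lag to forks.
9. Seek corroboration from reduced chromatin-bound PCNA in late S phase and increased single-stranded gaps, using S1 nuclease or labelled gap filling.

Tune the simulation to these local curves. You could represent ubiquitylation as retaining PCNA so that Polδ finishes Okazaki fragments, but label that an assumption, because imaging supports reduced bound Polδ in rad18Δ only under hydroxyurea. Also state that the cause of K164R's weakness is unknown and that single ligase deletions leave redundant or other modifications possible.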